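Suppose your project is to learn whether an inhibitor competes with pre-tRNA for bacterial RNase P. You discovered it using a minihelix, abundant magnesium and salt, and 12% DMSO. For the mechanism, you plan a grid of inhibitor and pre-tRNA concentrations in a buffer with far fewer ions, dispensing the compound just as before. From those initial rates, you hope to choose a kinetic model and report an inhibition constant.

That grid would probably describe an enzyme already hampered by DMSO, and matching the vehicle would not cure it. You see, RNase P can shrug off 30% with a minihelix in high salt, yet falter above about 2% with native-like substrate in low salt.

So begin with solvent alone, from zero through 0.5, 1, 2, 5 and 12%, because your limit needs measuring. Build the grid where rates remain near the solvent-free value. If you cannot deliver enough inhibitor there, try dissolving it in PEG 200, checking solubility and enzyme tolerance again.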